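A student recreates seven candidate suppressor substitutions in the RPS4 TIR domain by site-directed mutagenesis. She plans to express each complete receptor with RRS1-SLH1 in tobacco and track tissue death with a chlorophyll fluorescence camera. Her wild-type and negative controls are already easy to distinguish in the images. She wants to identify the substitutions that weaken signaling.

**What could her design miss?**

Overexpressed pairs can kill despite TIR defects, and better imaging cannot remove that masking.

**What should she add?**

She should express each substitution in the autoactive fragment, residues 1–250, without partner or effector, image it beside wild-type and negative controls, and immunoblot both formats before collapse.

**How should she classify a variant that kills only at full length?**

It is impaired, provided the result repeats and accumulation is normal, because failure in either format counts. Whether it causes suppression in Arabidopsis remains uncertain until checked genetically.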